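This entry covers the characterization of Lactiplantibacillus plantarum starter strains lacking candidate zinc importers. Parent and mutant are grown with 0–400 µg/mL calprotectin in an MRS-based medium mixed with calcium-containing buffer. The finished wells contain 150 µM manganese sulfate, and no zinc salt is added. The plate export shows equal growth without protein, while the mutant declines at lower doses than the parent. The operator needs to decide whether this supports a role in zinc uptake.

The wells already hold 150 µM manganese, far more than this much calprotectin can bind. The protein can conceal a zinc-uptake defect when manganese is also scarce, because both strains then starve for it. Here the top dose binds about 400 ÷ 24, or 17 µM, leaving ample manganese. Keep the medium and analyze the plate as usual.

1. Review the raw curves, because clumping or a long lag can distort an endpoint.
2. Express growth relative to each strain's protein-free wells, so that baseline differences do not count as sensitivity.
3. Compare the dose responses, giving IC50 values only for converged fits, since others are unreliable. The mutant's earlier decline supports a zinc-uptake defect.
4. Confirm with zinc rescue, complementation and the chelator TPEN, to tie the phenotype to both the metal and the gene.

Experience with manganese-rich calprotectin assays differs among laboratories. Check on an independent plate that the separation repeats with your strains and reading time.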